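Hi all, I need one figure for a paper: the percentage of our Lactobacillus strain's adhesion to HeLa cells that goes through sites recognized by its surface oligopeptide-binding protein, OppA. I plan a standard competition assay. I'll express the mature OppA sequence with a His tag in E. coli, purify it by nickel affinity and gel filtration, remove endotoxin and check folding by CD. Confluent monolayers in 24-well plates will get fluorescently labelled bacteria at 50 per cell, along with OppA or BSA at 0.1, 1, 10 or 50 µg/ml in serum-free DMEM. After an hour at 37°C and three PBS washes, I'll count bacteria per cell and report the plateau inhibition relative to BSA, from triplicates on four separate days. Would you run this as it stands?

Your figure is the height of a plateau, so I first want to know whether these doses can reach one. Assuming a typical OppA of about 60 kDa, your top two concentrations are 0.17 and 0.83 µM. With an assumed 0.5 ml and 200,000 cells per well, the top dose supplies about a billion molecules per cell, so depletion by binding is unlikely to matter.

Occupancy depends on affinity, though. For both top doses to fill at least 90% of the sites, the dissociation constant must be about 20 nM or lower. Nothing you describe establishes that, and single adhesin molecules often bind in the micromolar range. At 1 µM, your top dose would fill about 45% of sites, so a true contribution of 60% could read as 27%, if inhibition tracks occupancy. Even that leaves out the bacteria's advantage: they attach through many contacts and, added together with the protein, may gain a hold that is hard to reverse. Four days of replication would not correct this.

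Adding more protein helps only if its sole effect is to occupy HeLa sites. Yet OppA normally lives on the bacterial surface, and you are mixing it with those same bacteria. If it can hold both partners, each site it fills could become a new foothold, and higher occupancy would take you further from the true percentage.

No affinity estimate tells me whether that happens. It is simply an observed property of some Lactobacillus OppA proteins that the mature form bridges bacteria to cells, enough to increase adhesion around tenfold or more at 10 µg/ml. The substrate-binding domain without the N-terminal region can compete without bridging. I don't know that yours behaves alike, but your figure depends on excluding it.

I would change the competitor before running the four days. Express that domain, and verify by anti-His flow cytometry that it binds HeLa cells while leaving bacteria at background, adjusting its boundaries if necessary. Then compare it with mature OppA and BSA at your four doses. Raise the fragment above 50 µg/ml if the top two disagree, and report its plateau inhibition, or a lower bound if it never levels off.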